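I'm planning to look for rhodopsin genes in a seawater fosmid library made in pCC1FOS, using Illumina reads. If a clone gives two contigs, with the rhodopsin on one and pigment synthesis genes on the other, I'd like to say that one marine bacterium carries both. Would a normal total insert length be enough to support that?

Two unjoinable contigs totalling just over 30 kb can be separate inserts on one circle, divided by two full vector copies. This is known from cow rumen DNA in pEPIFOS-5, and your seawater library cannot be presumed safe, so length is not enough. Get long reads from the clone and assemble the circle with its vector intact. Look for reads reaching from one insert through a whole backbone into the other. If vector separates them, classify each independently. Credit both functions to one bacterium only once the contigs join without it.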